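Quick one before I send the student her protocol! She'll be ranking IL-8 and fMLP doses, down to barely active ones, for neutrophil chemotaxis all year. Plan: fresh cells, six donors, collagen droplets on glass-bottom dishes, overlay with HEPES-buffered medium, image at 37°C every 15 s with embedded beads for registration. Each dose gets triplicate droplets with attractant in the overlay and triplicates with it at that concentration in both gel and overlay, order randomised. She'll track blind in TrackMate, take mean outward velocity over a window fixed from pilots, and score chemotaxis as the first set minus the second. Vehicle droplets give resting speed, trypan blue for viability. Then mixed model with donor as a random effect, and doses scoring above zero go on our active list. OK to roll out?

Your subtraction assumes that droplets with attractant on both sides stay free of gradients, so let's see whether they do. Neutrophils internalise IL-8 and both internalise and degrade fMLP. At a plausible two million cells per mL, with roughly 50,000 receptors each, we have about 0.2 nM of receptor in the gel. With nanomolar affinity and turnover every five to ten minutes, the cells could clear much of a low dose in roughly half an hour to an hour.

Now we set resupply beside that. Diffusion across a millimetre of gel takes roughly half an hour for fMLP and one to two hours for IL-8. These times are comparable, so the centre can become depleted while the overlay holds the edge near full concentration. Our supposedly uniform control then develops its own outward gradient, and we subtract real chemotaxis. High doses saturate removal and remain relatively uniform, so the error falls hardest on the barely active doses, and differently for the two attractants. Weak doses could score zero, and the ranking could shift.

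Other worries look smaller. The imposed gradient will fade, but a window chosen from pilots can capture it. Cells moving roughly 10 to 20 µm per minute travel less than a diameter between frames, so tracking should work. Beads handle drift and gel movement, and faster random motion should largely cancel in a signed velocity away from the boundary. Vehicle droplets and trypan blue, though, would not reveal depletion as currently used.

I think this is a substantial risk, though its size depends on your cell density and droplet dimensions. Before rollout, make one addition: run the lowest doses of both attractants at the planned density and at several dilutions, comparing outward velocity in the uniform controls with vehicle. Adopt a density at which those controls show no excess outward drift, since only there can we trust the subtraction to build the active list.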